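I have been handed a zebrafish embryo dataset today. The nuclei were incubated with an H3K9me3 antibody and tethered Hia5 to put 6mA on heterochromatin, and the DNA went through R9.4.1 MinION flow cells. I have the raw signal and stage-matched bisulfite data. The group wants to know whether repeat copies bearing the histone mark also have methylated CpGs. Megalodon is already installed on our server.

I could get both marks from Megalodon's all-context model, but my CpGs of interest sit among methylated adenines, exactly where the shifted current spoils its CpG accuracy. Nanopolish's hidden Markov model copes without even representing 6mA, so I will use that, keeping log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. I will get 6mA from nanoHiMe in approximately 50-bp windows and pair the results by read and coordinate. Since the evidence is slim, I will also check bisulfite agreement within heterochromatin and outside it.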